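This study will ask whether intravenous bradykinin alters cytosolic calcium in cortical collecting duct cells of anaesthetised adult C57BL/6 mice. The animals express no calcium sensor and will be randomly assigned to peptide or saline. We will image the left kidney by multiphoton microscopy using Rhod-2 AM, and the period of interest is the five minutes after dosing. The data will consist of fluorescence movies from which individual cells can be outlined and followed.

**Dye delivery.** Only kidneys loaded by micropuncture will enter the analysis. Subcapsular injection stains proximal tubules but scarcely labels collecting ducts, even when export is inhibited with sulfinpyrazone, and would invite a false negative.

After exteriorising and stabilising the kidney, we will map distal segments by the delayed arrival of an intravenous, filterable green tracer. Rhod-2 AM, dissolved in DMSO and diluted to 150 µM in saline, will be infused slowly into these segments or adjoining interstitium through a sharp glass tip a few micrometres wide. Capsular blistering will prompt deeper placement. We will load several sites, retract the pipette and leave 30 minutes for de-esterification.

**Eligibility.** Ducts must show branching, cobblestone epithelium, continuing flow and cytoplasmic fluorescence clearly above that of uninjected regions. Proximal staining will not count as evidence of loading. Cells with damage or mitochondrial puncta will be excluded. Because this route has only qualitative support and long recordings are unvalidated, a pilot will refine dose and placement and confirm ten minutes of stable signal.

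**Outcomes.** We will acquire five minutes before and five minutes after dosing at 1 Hz. Each background-corrected trace, F, will be divided by F₀, its baseline level between peaks. The outcomes will be the changes in mean F/F₀ and in peaks per minute, using one peak criterion throughout.

**Comparison.** Changes will be averaged within each mouse, and those averages compared between bradykinin and saline. Cells in freely flowing ducts can reach roughly three times F₀ unprompted, so a large peak after injection will not by itself be scored as an effect.

**Interpretation.** Luminal diameter will be reported as an approximate flow index, since bradykinin might act indirectly through urine flow. Sessions will close with local ATP, and only cells that react to it may be called unresponsive to bradykinin. We will not estimate a responding fraction, which uneven loading would distort, or propagation between cells, which is better studied with an encoded sensor.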